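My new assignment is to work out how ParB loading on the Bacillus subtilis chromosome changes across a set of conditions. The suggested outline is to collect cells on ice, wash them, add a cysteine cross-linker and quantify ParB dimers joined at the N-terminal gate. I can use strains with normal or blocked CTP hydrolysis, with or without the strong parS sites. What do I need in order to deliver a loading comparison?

First I need a signal that follows loading, and the gate dimer in these cells doesn't. The outline appeals because purified ParB cross-links well with CTP and parS. In chilled cells, though, normal ParB barely cross-links with every site present, despite bright foci. I would be calling well-localized protein unloaded.

Could I use the strains with blocked hydrolysis? No. E78Q and E111Q give strong dimers that weaken only mildly without strong parS sites, and both localize less well than wild type.

So hydrolysis keeps closed clamps rare under these conditions. The gates might be mostly open in foci, or they might reopen during handling. My plan needn't depend on either idea.

I'll keep normal hydrolysis and do ChIP on untagged ParB with anti-ParB serum, which avoids tag effects. For each condition I'll run qPCR at parS, beside it and far away, normalize to input, and use the distant locus as background. Then I'll image foci to see whether they agree, remembering that an mScarlet fusion lowers enrichment a little.

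Both readouts describe local enrichment, so I can't claim to have counted all bound ParB. Before comparing totals, I'll look at ChIP-seq peak widths. Should they differ, my first attempt will be to subtract background and sum over each entire enriched region for a relative value.

If anyone also wants gate closure compared between alleles, I'll give chilled, washed ParB(T22C)-HaloTag cells 0.5 mM BMOE for 15 minutes on ice, quench, label, run SDS-PAGE and calculate dimer over total ParB. A separate E279C strain must cross-link, or I fix the chemistry. I won't assume the answer holds for growing cells.

Skipping the chilling is untested ground. I'd need clear separation with and without strong parS sites, then agreement with ChIP across my conditions. For this assignment, I'm going with ChIP and imaging.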